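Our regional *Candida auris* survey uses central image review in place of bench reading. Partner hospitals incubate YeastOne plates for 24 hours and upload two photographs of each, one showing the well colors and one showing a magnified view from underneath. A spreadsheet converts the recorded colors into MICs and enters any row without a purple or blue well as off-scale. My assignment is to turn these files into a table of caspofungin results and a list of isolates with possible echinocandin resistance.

These colors come from cells metabolizing a dye, and wild-type cells held back by caspofungin can still turn every well pink. The spreadsheet would mistake that for resistance. For those rows, I will use the underside photograph and take the lowest concentration showing about half the control's growth, leaving the result off-scale only if none does. Micafungin and anidulafungin stay on color, with either above 0.25 mg/L prompting *FKS1* sequencing. Scoring growth from photographs is unproven, so I will first check it against mirror readings of sequenced isolates.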